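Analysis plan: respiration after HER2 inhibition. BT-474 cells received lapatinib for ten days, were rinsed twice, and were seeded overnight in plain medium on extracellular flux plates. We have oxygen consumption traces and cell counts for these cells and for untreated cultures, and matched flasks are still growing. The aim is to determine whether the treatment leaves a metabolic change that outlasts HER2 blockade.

Interpretation will depend on measured HER2 activity, because a kinase can stay suppressed in plain medium, and ongoing inhibition could mimic lasting metabolic change. We will repeat the seeding procedure and blot phosphorylated and total HER2 at assay time and on subsequent days. Using phospho/total ratios, recovery will be calculated as (rinsed − continuously treated)/(untreated − continuously treated). The recovery time is unknown for these cultures. We will conclude that a change outlasts blockade only if it remains when recovery approaches one. Otherwise, we will report respiration one day after rinsing, with inhibition possibly continuing.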